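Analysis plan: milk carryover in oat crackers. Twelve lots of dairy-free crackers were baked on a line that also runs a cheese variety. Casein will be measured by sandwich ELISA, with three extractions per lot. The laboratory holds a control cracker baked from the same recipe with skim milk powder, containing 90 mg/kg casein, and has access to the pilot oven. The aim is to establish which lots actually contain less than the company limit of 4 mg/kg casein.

First, bake reference crackers that bracket the limit: a blank and about 2, 4, 8 and 20 mg/kg casein, added to the dough as a diluted milk powder premix. True concentration will be casein added divided by finished cracker mass.

The existing control will not supply the correction. Recovery from baked food can fall steeply with concentration, even when replicates agree, so a factor obtained at 90 mg/kg could halve a trace result. That estimate rests on limited evidence for egg, and these references will show whether casein behaves similarly.

Each level will be extracted three times alongside the lots, and recovery calculated as mean reading divided by true concentration. A single factor will be used only where recovery is flat. Elsewhere, a reading y between reference readings y1 and y2, with true contents c1 and c2, becomes c1 + (y − y1)(c2 − c1)/(y2 − y1). We will not extrapolate below the lowest reference.

A lot will pass only if it reads below an independently prepared 4 mg/kg reference by more than the measurement uncertainty.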